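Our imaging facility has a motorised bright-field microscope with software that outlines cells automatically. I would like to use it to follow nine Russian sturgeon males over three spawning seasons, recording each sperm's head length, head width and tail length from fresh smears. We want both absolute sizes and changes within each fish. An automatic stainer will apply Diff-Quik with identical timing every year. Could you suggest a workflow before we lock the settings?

Replace the stain before locking anything. Diff-Quik swells these heads even after fixation, and your software will faithfully outline the enlarged shape. Identical timing repeats the bias, and you cannot assume it cancels between seasons because its size is unknown. Dips short enough to avoid swelling leave almost no tail to trace. Eosin alone offers a similar choice between swelling and poor outlines.

Build the workflow around Spermac:

1. Immerse smears in the supplied fixative for 5 minutes.
2. Let them air-dry for 15 minutes at 37 °C.
3. Run A, B and C for 1 minute each, following every bath with tap water.
4. Air-dry, image at 1000× and measure about 30 cells per male each season.

Have the software include the acrosome in the head and the midpiece in the tail. Sizes should approach those from electron microscopy, with heads around 8 by 1.5 µm and tails a little over 50 µm. This method has had little validation, so review early images yourself for rounded heads and missed tail tips.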